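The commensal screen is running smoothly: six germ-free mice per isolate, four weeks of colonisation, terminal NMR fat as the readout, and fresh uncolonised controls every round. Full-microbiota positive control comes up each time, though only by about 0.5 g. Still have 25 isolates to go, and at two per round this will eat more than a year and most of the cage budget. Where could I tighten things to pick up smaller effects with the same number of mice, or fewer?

Your best gain is probably switching to dissected fat pads. NMR can variably score enlarged germ-free caeca as fat, adding noise and masking gains when colonisation shrinks the caecum. Have one person remove the caecum and another, blinded, weigh inguinal, visceral and interscapular fat. Use live lean mass or starting weight as a covariate (a correlation of 0.7 halves the variance).

Scanners may differ, so plot scans against pads next round. If germ-free mice read high or scatter more, revisit earlier negatives.

Balance littermates across groups, spread each isolate over at least two or three cages, and analyse all rounds sharing a readout together with round and cage effects. Keep concurrent controls, but share them across more isolates if space allows.

Even so, six mice will miss most small effects. To save time, test five pools of five and split only the hits, accepting that competition can mask an isolate. If that risk matters, screen four mice per isolate and confirm the best few in larger groups.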